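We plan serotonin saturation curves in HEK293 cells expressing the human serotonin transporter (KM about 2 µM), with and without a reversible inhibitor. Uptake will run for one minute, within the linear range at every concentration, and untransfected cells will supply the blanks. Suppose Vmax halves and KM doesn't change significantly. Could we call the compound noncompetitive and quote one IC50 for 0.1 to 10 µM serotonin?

Substrate depletion is the usual worry with such curves, but your uptake is linear throughout. My concern is that you would be inferring constant potency from a failure to see a parameter move, in a protein whose shape depends on how busy it is. A cycling protein piles up just before its slowest step, so adding substrate gives more targets to any inhibitor that favours that state.

Your transporter rests facing outward and accumulates facing inward during uptake, because its potassium-bound return is slow. A compound that binds both forms but prefers the inward one lowers KM only modestly, and confidence intervals from inhibited uptake can span fivefold. You could miss the decrease and quote a low-serotonin IC50 that is roughly threefold too high at 10 µM.

That result would therefore support only "apparently noncompetitive", and would not establish substrate independence. Run full inhibition curves side by side at 0.1, 2 and 10 µM serotonin, with the same preincubation as the saturation assay. Divide the IC50 at 0.1 µM by that at 10 µM, and calculate a confidence interval. Pure noncompetitive inhibition gives 1, uncompetitive inhibition gives about 20, and values between suggest mixed binding. Quote a single IC50 only if the interval is tight around 1.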